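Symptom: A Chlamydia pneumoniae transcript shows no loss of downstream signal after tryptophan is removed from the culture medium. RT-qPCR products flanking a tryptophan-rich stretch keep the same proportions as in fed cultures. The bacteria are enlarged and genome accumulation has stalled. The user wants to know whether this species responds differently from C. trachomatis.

Possible cause: The limitation is too mild. Persistence can develop without polarity, so morphology and genome counts cannot certify a negative. Support comes from one C. trachomatis gene and needs checking in this species.

Remedy: Pilot indolmycin in tryptophan-free medium, starting at 120 µM, alongside vehicle and fed controls. Corroborate with titrated interferon-gamma. Establish a transcript ratio that demonstrably falls on treatment, trying ytgD:ytgA first, and then reassess the target in the same RNA. Until that positive control works, claim no species difference and restrict the finding to medium-only limitation.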